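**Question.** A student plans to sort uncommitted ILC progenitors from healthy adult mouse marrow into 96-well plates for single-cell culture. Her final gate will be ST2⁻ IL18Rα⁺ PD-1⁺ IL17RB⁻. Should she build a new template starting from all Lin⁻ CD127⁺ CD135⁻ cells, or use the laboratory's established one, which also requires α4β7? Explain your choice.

**Model answer.** The established template makes one marker a condition of entry. Such conditions bias a collection when some of the wanted cases lack the property. Late ILC2-committed precursors are an example: they retain IL18Rα, but α4β7 falls as IL17RB appears, so they must be sorted as ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ without an α4β7 gate.

This student, however, wants the PD-1⁺ IL17RB⁻ stage, which precedes that fall. Her cells are α4β7-high, and the conventional gate suits them. The committed cells it removes would fail her final gate anyway, so rebuilding offers little. She should use the established template and deposit single Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ IL18Rα⁺ PD-1⁺ IL17RB⁻ cells.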